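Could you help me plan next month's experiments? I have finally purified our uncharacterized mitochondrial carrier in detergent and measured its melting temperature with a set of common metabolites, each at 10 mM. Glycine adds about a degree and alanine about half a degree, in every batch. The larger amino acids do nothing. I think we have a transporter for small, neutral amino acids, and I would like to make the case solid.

Most people would first add replicates and a titration, but nonspecific stabilization also repeats and can grow with dose. Even at 10 mM, these two amino acids can give shifts like yours in carriers that transport something else. Their similarity and your negative compounds cannot exclude that.

Change the protein instead. Run both at 10 and 50 mM on yours and on the ADP/ATP, oxoglutarate and phosphate carriers under matched conditions, subtracting each protein's own baseline. If all respond similarly, screen more compounds. If yours clearly stands out, test transport in liposomes.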